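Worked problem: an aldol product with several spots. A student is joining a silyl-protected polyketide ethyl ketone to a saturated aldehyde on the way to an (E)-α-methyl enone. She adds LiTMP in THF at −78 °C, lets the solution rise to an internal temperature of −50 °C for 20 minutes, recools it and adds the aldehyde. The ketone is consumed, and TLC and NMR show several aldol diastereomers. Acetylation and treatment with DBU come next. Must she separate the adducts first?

She can pool them and continue as usual.

Alkene geometry becomes a concern in this sequence when a complex ethyl ketone warms above −30 °C during enolization with LiTMP. The eventual enone can then be only about 3:1 E/Z, possibly because warming changes the mixture of adducts, and neither recooling nor extra DBU can be relied on to correct it. Her solution reached only −50 °C, measured internally. That is cold enough to expect excellent E selectivity, and the presence of several diastereomers is no reason to repeat the reaction.

She should treat the combined adducts with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes, quench with pH 7 buffer and purify. The acetates are then stirred overnight with DBU (35 equivalents) in THF at room temperature and quenched in the same way. A routine crude NMR spectrum gives the isomer ratio from the β-vinyl signals, with E normally downfield, near δ 6.6. After purification, she can expect roughly 60–65% overall.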